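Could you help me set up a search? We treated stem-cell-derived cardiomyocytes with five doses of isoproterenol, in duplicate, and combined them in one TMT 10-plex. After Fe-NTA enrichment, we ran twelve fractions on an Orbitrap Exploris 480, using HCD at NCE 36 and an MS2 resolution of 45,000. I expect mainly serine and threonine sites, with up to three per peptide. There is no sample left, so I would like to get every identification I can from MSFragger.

The decision that matters is to treat phosphate purely as a labile mass offset. At your collision energy most of it detaches, whereas a variable modification predicts fragments that still carry it.

1. Keep your usual TMT and digestion settings, but clear phosphate from the variable modifications. Do not leave one in for multiply phosphorylated peptides, since their combined mass shift is enough to identify the sequence.
2. Turn on labile mode and list offsets of 0, 79.96633, 159.93266 and 239.89899, allowed on S, T and Y.
3. Turn on delta mass localization and enter −18.01056 as the fragment remainder. This is the shift left after phosphoric acid departs.
4. Leave the diagnostic ion and peptide remainder fields blank.
5. Leave neutral loss removal enabled, since ordinary water loss can pass for that remainder.
6. Have mass shifts reported as variable modifications, run Percolator and filter to 1% FDR.
7. Assign sites with PTMProphet in lability mode, because the search cannot position multiple phosphates. Exclude the phosphoric acid neutral loss there, or water losses may point to the wrong residue.

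You can hope for something like 30% more matches than a conventional search would give. You may be tempted to combine offsets with variable phosphate, but that only breaks even near NCE 25. At high energy, offsets alone should lead it by a few percent for TMT samples like yours, and by roughly 15% for label-free ones.

Many added spectra will repeat peptides you already have, so distinct phosphopeptides may rise by only about a tenth over a conventional search. These margins rest on limited evidence and say nothing about site accuracy. To check yours, search one fraction all three ways with the same FDR and phosphate limit, count peptides and confident sites, and examine some new matches for convincing backbone and remainder ions.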